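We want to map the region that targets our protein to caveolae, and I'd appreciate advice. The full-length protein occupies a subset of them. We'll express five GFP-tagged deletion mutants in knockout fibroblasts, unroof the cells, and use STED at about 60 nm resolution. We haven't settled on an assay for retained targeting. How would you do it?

You need to distinguish weak binding from none, using position as the evidence. In any such test, material that is merely nearby sets a false floor, so a complete loss can look partial. Biofilm researchers see this when loose bacteria settle in a flow chamber and get counted as attached, making a badly defective mutant seem moderately competent.

For you, the loose material would be any mutant that collects on clathrin coats, which commonly lie against caveolae. Whether yours will do so is unknown. One that did could seem to retain targeting in two-color images, even against randomized and uniform membrane controls, and you would dismiss the very region you are seeking.

Biofilms can be flushed, but your neighboring structure has to be made visible. Label GFP, caveolin1 and clathrin in three colors in every sample, with full-length protein and dynamin2 as parallel references. Don't rank mutants by total overlap, since about 20% fits either subset targeting or clathrin binding. Score each caveola for signal within 75 nm of its center, and tally separately those over 100–150 nm from clathrin, varying this still untested threshold. Credit a mutant with targeting only if it persists on those caveolae and exceeds both chance and dynamin2.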